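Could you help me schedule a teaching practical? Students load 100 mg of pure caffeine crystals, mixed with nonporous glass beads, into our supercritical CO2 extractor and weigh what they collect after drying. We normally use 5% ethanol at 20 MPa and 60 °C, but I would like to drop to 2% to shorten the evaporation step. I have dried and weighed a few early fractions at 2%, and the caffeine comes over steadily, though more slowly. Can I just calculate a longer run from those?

Your vessel holds pure crystals on nonporous glass, so the amount available is the amount you weighed in. With plant material, cutting ethanol can lower the level at which yield flattens, possibly because the tissue retains solute that a weaker fluid cannot release. Extra time may then recover little. You have no such tissue, and fresh fluid will keep dissolving the crystals until they are gone. The ordinary rate calculation applies.

1. Plot cumulative dry mass against time for your 2% fractions. Leave out the start-up interval when fitting, since the lines were still filling.
2. Fit a straight line to the steady portion. Its slope, r, is the collection rate in mg/min at your chosen flow.
3. Choose a target, such as 95 mg, and calculate time = start-up delay + 95 / r.
4. Treat that time as a minimum. The rate falls as the last crystals shrink, so allow a margin for the tail.
5. Rehearse once with the flow, crystal size and packing that the students will use. Collect fractions beyond the calculated time, dry them to constant mass, and note when the total reaches your target.
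6. Close the mass balance by rinsing the beads and the outlet line separately. Caffeine on the beads suggests too short a run or channeling. Caffeine in the line means that it deposited as the pressure fell.
7. Put the confirmed time in the handout. If it exceeds the class period, reduce the load and check the timing again.

Should you later give the students tea leaves, collect a full curve at each ethanol level before promising equal recovery. Results for plants are mixed, with some weaker conditions stalling and others nearly catching up. For your crystals, go ahead with the longer run.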